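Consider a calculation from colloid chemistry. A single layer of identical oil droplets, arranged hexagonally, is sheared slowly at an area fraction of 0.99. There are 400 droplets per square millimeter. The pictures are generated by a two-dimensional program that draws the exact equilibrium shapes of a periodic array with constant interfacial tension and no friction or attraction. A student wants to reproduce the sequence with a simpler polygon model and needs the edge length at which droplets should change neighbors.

The appropriate threshold depends on where the pictures come from. In a real, densely packed emulsion between plates, a contact may give way while its flat portion is still about as long as a water junction is wide. Waiting for the junctions to meet then predicts yielding too late, and the threshold needs checking against images and yielding data.

These pictures, however, are solutions of the ideal ordered model from which the classical rule is derived. Each shrinking contact follows its equilibrium shape until the junctions at its ends meet. The classical expression therefore applies directly:

ℓ = 2.0√((1−φ)/ρ).

Here φ is the area fraction and ρ is the number of droplets per area. Substitution gives ℓ = 2.0√(0.01/400) mm, or 10 µm. This is the distance between junction centers, which is what a polygon edge represents.

The student should advance the strain in small increments, relax the polygons each time, and exchange neighbors whenever an edge falls to 10 µm. A larger cutoff would make the polygons rearrange earlier than the array they are meant to reproduce.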